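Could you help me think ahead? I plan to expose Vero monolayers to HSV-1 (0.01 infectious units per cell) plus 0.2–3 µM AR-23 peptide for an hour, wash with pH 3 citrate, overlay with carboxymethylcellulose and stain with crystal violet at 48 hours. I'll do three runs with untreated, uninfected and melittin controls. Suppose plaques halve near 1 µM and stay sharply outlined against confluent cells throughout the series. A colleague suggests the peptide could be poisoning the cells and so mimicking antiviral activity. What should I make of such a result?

The plaque reduction assay is most easily read with compounds that leave host cells intact. It silently assumes that treated cells survive, remain able to support infection and form a lawn in which holes can be counted. AR-23 is a membrane-active relative of melittin, so it could damage the cell membrane as well as the viral envelope, and the colleague's question is reasonable.

For killing to halve the plaque count, however, roughly half of the initially infected cells would have to be lost. At this low multiplicity, the peptide meets infected and uninfected cells alike, so the whole monolayer would suffer similarly. Some regrowth could conceal losses at 1 µM, but a lytic peptide killing that many cells should leave obvious damage at three times the dose. Confluent cells and sharp plaques at 3 µM argue strongly against this explanation.

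Subtler, reversible injury is harder to exclude, particularly since an acid wash follows the peptide. Yet exposure lasts only an hour, and a lasting metabolic injury should also shrink plaques or thin the lawn. A brief membrane change that hinders entry would be a cell-directed form of inhibition. Uninfected wells given peptide and citrate, with viability measured soon afterwards, would put a number on the safety margin.

The assay also needs separable plaques. An inoculum of 0.01 per cell gives roughly a thousand per 100,000 cells, which could merge. The supposed sharp outlines imply that this has not happened, but the untreated count is worth checking in advance and the inoculum lowering if necessary.

The described result is best read as real inhibition of early HSV-1 infection, with a half-maximal concentration near 1 µM under these conditions, and poisoning is an unlikely explanation. Because peptide, virus and cells are present together, it would not distinguish envelope damage from blocked attachment or entry.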